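Printed vector arrays are meant to give each small island of cells a single gene construct. Rinsing around the time of seeding can mix up the constructs, possibly by sweeping dried vector or barely attached cells onto neighbouring islands.

Tissue sections are meant to show an implant in place. Slices of silica aerogel, a stiff porous solid, survive cutting but readily leave ordinary adhesive slides during staining, and the gap can pass for resorption. In both cases, a hold that suffices for preparation seems to fail in later liquids.

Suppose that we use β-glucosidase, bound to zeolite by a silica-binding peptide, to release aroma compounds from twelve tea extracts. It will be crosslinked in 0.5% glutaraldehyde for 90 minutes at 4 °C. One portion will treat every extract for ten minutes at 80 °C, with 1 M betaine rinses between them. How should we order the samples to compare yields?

Any order assumes that a deposited layer outlasts repeated liquid changes.

| Part | Array | Section | Here |
|---|---|---|---|
| Layer | Vector or cells | Aerogel | Enzyme |
| Challenge | Rinse | Stains | Betaine |
| False reading | Wrong construct | Resorption | Aroma-poor tea |

Betaine releases the peptide, so later extracts will meet less enzyme. Randomising only redistributes that error. An array can go unrinsed, but shared particles need cleaning, so the attachment must be strengthened.

Short, cold crosslinking can need about 10% glutaraldehyde, and 0.5% leaves roughly half as much bound activity after elution. Treat 5 mg of loaded zeolite with 40 µL of 25% stock plus 60 µL of buffer, then wash three times. Confirm that three five-minute betaine rinses release no activity, while an uncrosslinked control does release it. Then randomise the extracts, repeating one periodically to track any remaining decline.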